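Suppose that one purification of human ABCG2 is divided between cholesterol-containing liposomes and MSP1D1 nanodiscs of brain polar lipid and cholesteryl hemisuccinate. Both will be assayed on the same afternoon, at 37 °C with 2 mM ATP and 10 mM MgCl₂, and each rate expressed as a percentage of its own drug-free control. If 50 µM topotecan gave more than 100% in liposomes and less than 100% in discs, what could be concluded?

Begin with the denominators. Each percentage compares an occupied enzyme with an unoccupied one, and the unoccupied enzyme sits in a different environment each time. Wherever the environment changes the resting turnover, the same ligand can look like an activator against a slow reference and an inhibitor against a quick one.

The liposomes supply the slow reference here, and the discs the quick one. From percentages alone, a reader might decide that the discs had damaged the protein, or that topotecan had become a pure blocker. Neither follows.

This reversal is the expected behaviour of topotecan, a transported substrate, in these two reconstitutions. Its loaded cycle outruns the empty cycle in liposomes but lags behind it in discs. Hydrolysis requires the nucleotide-binding domains to close, which squeezes the drug cavity, and topotecan probably slows that step. Since the sterols also differ, the scaffold cannot be given all the blame.

To complete the interpretation, first compare absolute rates per amount of transporter, because the reduced disc rate may still exceed the stimulated liposome rate. Next, test the discs with a known inhibitor and with 50 µM estrone-3-sulfate. This smaller substrate should stimulate, showing that the high basal rate is no upper limit. Finally, confirm the directions in an independent reconstitution, and classify the drug by measuring its ATP-dependent uptake into proteoliposomes.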